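Can encouraging a process leave you with less of its product? Consider plastics crosslinked with 1,3-diaminopropane, a small molecule that ties chains together. Beyond roughly matched proportions, adding more lowers the temperature at which the material softens. The surplus probably forms small rings that occupy attachment sites without bridging anything.

Or take peptides that assemble into fibres, which light then polymerises. Suppressing their charge makes them gel, yet they can react less well than in a runny solution, probably because the packing is wrong. These cases share no chemistry, but in both the final result is best at an intermediate setting.

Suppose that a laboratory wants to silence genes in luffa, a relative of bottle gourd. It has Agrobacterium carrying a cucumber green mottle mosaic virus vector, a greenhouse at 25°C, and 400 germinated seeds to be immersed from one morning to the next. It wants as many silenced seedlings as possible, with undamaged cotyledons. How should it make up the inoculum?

Bacterial density is the setting here, like the amount of linker or the push towards gelation, and silencing is the final result. A thick suspension might waste the seed and make luffa seem a poor host.

That is only a suspicion for luffa, but it has close support. In bottle gourd, a day-long soak at an optical density (OD600) of 1.0, customary for leaves, silences about a quarter as many seedlings as one at 0.4. Why remains unproven.

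The laboratory should therefore compare 0.2, 0.4, 0.6, 0.8 and 1.0 in replicate batches, using a plain one-day soak without vacuum or surfactant. A construct against phytoene desaturase provides a visible score by bleaching leaves. Each density needs an empty-vector control, since heavy inoculation can mimic that bleaching. The density to adopt is whichever gives the most usable silenced seedlings per seed treated.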